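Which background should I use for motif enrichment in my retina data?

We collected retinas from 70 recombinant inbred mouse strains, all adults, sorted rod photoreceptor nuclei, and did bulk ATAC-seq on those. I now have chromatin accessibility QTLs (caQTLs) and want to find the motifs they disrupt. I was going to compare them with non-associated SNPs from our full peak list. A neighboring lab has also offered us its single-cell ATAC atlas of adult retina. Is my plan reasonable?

A variant can act through a motif only in cells where the matching factor is active. In a mixture of cell types, a specialized factor therefore accounts for a small share of the caQTLs, and the others can drown out its enrichment. Had you used whole retina, I would suggest taking each cell type's open regions from that atlas and comparing caQTLs with controls inside each set.

But you sorted rods. Your peak list is already one cell type's open chromatin, and the atlas cannot supply cone or glial caQTLs that you never measured. Your plan is fine, and I would carry it out like this.

First, label each tested SNP in your peaks as a caQTL or a non-associated control. Leave out untested SNPs, because they had no chance of becoming hits.

Next, get a motif score for each allele. At caQTLs, subtract the less accessible allele's score from the more accessible allele's score to get delta. At controls, the size of the difference is enough. Count an absolute difference above 2 as disruption to begin with, then see whether your conclusions survive slightly higher and lower thresholds, since the right number depends on your scoring scale.

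Then give each motif a table of four counts: disrupting caQTLs, other caQTLs, disrupting controls and other controls. Run Fisher's exact test, adjust for the number of motifs, and collapse near-identical motifs into families so that you don't count one factor several times.

Finally, add up the signed deltas across caQTLs for each hit. If the sum is positive, better matches go with more open chromatin. If it is negative, they go with more closed chromatin.

Shortlist the family members that rods express, and treat them as candidates until you have binding or knockout evidence.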